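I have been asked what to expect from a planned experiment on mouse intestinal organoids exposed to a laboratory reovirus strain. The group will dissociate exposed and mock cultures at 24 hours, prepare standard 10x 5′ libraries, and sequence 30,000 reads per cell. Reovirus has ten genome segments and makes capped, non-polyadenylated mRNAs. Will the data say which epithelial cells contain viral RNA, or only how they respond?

My forecast hinges on a mismatch between what the method selects and what the target carries. It is easy to turn such a mismatch into a prediction of zero. Yet annealing tolerates imperfect partners, and even inefficient recovery can reveal an abundant molecule.

Here oligo-dT would be meeting viral messages with no tails. If I promise host data only, nobody will search for viral reads, and we might throw away the answer to the tropism question.

What I know concerns arenaviruses. LCMV and Pichinde vector RNAs are also tailless, but the unchanged 5′ kit finds them in approximately a third of cultured human monocytes a day after exposure, once their genes are in the reference. Internal priming is a possible explanation. Since even that is uncertain, I can't carry the fraction over to reovirus, or guarantee any signal.

I'll say that detection is plausible and needs a pilot. We should keep the supplied primer, annotate the coding sequences from all ten segments in the mouse reference, and align one exposed and one mock sample. Useful capture should give cells with viral counts well above empty droplets, and none in the mock. I'll request parallel antigen staining, and consider custom primers only if stained cells are common while viral reads stay scarce.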